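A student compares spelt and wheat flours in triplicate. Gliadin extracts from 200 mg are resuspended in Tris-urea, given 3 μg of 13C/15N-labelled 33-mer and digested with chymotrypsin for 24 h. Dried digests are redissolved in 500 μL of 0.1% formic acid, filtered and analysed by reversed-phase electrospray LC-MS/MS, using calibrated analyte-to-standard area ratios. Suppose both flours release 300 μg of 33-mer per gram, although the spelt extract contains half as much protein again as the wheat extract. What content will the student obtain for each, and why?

The mass spectrometer responds to ions with selected precursor and fragment masses at a given retention time. Peak area therefore depends on both the amount of peptide and how efficiently it ionises. These digests are only filtered, so Tris, urea and other peptides all reach the column and could suppress ionisation, particularly in the more protein-rich spelt extract.

Tris and urea largely elute well before the 33-mer. Co-eluting peptides may suppress it appreciably, but the 13C/15N standard elutes with it and has essentially identical ionisation behaviour. If suppression halves the analyte signal, it also halves the standard signal, leaving the ratio unchanged. To matter, suppression would have to push the standard close to the noise. At a nominal 6 μg/mL of standard and 120 μg/mL of analyte, that is unlikely. Losses during drying and filtration are likewise shared.

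Another gluten peptide could conceivably contribute to the analyte peak, which the standard would not correct. It would have to match in retention time, precursor and fragment mass, and give a signal equivalent to 6 μg of 33-mer to cause a 10% error. That is unlikely with selective transitions, and a flour lacking the 33-mer should show the standard with essentially no analyte peak. Different digestion yields do not enter the comparison, because both flours are stated to release the same amount.

Each 200 mg portion releases 60 μg of 33-mer against 3 μg of standard, a mass ratio of 20 to 1. The calibrated area ratio returns 60 μg per 0.200 g, so the student will obtain about 300 μg/g for both spelt and wheat. Spelt may give smaller raw peaks, but analyte and standard fall together.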